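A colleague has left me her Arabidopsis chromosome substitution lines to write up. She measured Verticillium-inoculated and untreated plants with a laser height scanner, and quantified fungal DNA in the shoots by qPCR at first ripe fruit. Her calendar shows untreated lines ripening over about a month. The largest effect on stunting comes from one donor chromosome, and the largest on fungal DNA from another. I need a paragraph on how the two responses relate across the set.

Writing "different chromosomes, hence uncorrelated" would overlook that month of variation in ripening. Both responses could follow development time. If slower lines keep less height and contain less fungus, the least stunted will tend to be the most colonised.

I will correlate untreated days to maturity with the inoculated-to-untreated height ratio, and separately with fungal DNA. Multiplying those coefficients gives my expectation from timing alone, which is positive if both are negative. I will compare the observed correlation with that. The pattern is less certain for DNA than for plating, so these lines must supply the signs and size.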